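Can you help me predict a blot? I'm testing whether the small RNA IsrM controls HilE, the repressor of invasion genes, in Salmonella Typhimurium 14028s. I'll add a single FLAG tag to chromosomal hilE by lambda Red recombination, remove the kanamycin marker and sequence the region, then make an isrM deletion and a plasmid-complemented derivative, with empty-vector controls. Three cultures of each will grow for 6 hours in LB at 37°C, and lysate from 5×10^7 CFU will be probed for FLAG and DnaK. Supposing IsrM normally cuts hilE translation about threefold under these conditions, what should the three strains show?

Your blot reads tagged HilE, so the first thing to weigh is whether FLAG disturbs the protein. It could alter its activity or stability, but all three strains carry the same allele, so a constant effect cancels. To distort the ratio, the tag would have to change regulation by IsrM or cause substantial feedback on HilE levels. Eight residues at the usual C-terminal position are far from the translation start region where a small RNA typically acts, making that unlikely. Any effect on invasion or virulence would matter mainly for later infection experiments.

Plasmid copy number could also give you more IsrM than normal, but that would deepen the repression without changing your interpretation. Six hours of growth should be enough for HilE abundance to reflect translation, assuming similar protein turnover across the strains.

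Expect a HilE-FLAG band in the tagged parent, a band about three times stronger in the isrM deletion, and a return to roughly the parental level, or somewhat below it, on complementation. The deletion with empty vector should stay high, and DnaK should be similar in every lane.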